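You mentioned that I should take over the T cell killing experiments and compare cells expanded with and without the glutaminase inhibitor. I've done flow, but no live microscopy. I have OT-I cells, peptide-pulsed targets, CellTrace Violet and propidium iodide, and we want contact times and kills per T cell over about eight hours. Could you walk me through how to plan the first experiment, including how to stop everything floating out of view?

I'd use microwells, which keep each T cell and its targets in view so that you can count its kills. Choose an array with wells about 50 to 100 µm across and at least 50 µm deep in a glass-bottomed chamber. Pre-wet it to remove bubbles, then load for roughly one T cell and five targets per well. Without microwells, use adherent H-2Kb targets such as MC38, plated the day before, or embed suspension cells in a thin layer of collagen at about 1.5 mg/ml. Avoid gluing T cells down, as that alters their contacts.

Expand both groups from the same mouse, with inhibitor or vehicle, and use them around day six. Wash out the drug and match viable counts. Pulse targets with 100 nM SIINFEKL for an hour and wash three times. Label T cells with 1 to 2 µM CellTrace Violet, and image in phenol red-free complete medium with about 1 µg/ml propidium iodide. Run both groups together, alongside unpulsed targets with T cells and pulsed targets alone.

Warm the microscope to 37°C for two hours, with humidified 5% CO2. Choose positions before adding the T cells, since killing starts quickly. Use 10x or 20x with autofocus, taking brightfield every two minutes and propidium iodide about every six. Violet excitation is hard on cells, so use it dimly, every ten minutes or so. Image a few positions only at the start and end to check whether light changes killing.

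Aim for 50 to 100 wells with a single T cell per condition, eventually from three mice. Score blind, recording contact start, contact end and target death. Note blebbing too, because propidium iodide entry can lag well behind the lethal hit, and flag contacts still ongoing when the movie ends.

Start with a two-hour pilot using vehicle cells, with a flow killing assay in parallel. If they kill only in the flow assay, look at the imaging conditions first.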